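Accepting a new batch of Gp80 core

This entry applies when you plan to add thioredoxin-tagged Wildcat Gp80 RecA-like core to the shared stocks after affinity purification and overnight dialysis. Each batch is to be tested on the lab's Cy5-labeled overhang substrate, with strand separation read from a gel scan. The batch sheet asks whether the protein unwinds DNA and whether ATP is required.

1. If strands separate without ATP, do not yet write "ATP-independent" or "contaminated." This core can behave that way until further dialysis makes it need ATP.
2. Redialyze against fresh buffer, because leftover nucleotide is the probable culprit.
3. Track A260/A280, since no set time is known. Going from about 1 to about 0.6 is a rough target.
4. Run 12% SDS-PAGE to make sure the protein remains.
5. Reassay with and without 4 mM ATP, because absorbance cannot show dependence.
6. If ATP is now necessary, stock this material and enter "requires ATP after extended dialysis."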